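How much can a process lose before anyone notices? In sea urchin embryos, skeleton-forming genes need β-catenin, yet they still switch on if its production is stopped shortly after fertilization. The brief burst already made is sufficient, so the genes appear independent of it.

Bacteria offer a similar surprise. A mutation can remove much of a sensor enzyme's activity while the reporter gene it controls behaves normally, and the damage emerges when the purified enzyme is assayed. In both cases, a remnant delivers nearly the full outcome.

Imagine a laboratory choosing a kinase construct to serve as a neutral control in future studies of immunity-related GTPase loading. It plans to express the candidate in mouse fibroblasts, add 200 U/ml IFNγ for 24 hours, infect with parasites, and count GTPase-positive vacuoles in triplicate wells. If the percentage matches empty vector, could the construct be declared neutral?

That certificate would rest on one easily satisfied test, which a remnant might pass. Like the early β-catenin or the weakened enzyme, whatever GTPase still reaches a vacuole may be enough to register. A partial inhibitor could thus become the baseline for years of experiments.

The two earlier problems are solved by an earlier block and a more direct assay. Here both dose and scoring need attention. Strong induction can mask inhibition of loading, probably because the target outstrips the kinase, and percentages overlook large losses from individual vacuoles. Before approving the construct, the laboratory should dilute IFNγ until loading is just reliably detectable. About 0.3 U/ml is a starting point, though the evidence for it is slim. It should then compare intensity per vacuole against empty vector at that dose and others on the rising curve, choosing vacuoles independently of the GTPase stain.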